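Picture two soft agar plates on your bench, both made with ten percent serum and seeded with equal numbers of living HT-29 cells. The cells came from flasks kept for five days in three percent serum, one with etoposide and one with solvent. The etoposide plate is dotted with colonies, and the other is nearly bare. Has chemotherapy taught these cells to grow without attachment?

You need a third plate to answer that. Seed it with untreated cells that spent those same five days in ten percent serum. Lean conditions in the flask can shut down later colony formation, and rich agar may not undo the damage. We don't know how many lines behave this way, which is why you check.

Now compare colonies per living cell plated across all three. The solvent plate tells you what the drug did in low serum. The third shows what the line could do anyway. If it matches your survivors, etoposide may only have preserved an old ability.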